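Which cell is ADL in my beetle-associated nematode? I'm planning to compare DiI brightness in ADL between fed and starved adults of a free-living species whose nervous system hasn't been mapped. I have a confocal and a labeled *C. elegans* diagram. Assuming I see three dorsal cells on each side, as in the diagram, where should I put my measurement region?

Follow the axons before choosing a cell. Take fine z-steps through brightly filled heads and look for an axon that runs outside the amphid commissure and divides into dorsal and ventral branches. That is your best evidence for ADL. Outside *C. elegans*, it can belong to a different member of a familiar-looking trio, so the diagram alone cannot tell you whether the middle cell is right. Give the three cells numbers, leave the other two names provisional, and put your region on the cell with that axon.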